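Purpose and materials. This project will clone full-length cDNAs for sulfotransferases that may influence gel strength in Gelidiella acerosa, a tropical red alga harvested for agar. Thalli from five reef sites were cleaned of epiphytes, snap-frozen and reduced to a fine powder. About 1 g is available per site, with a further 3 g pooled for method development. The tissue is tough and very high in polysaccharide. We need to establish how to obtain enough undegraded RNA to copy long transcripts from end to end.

Choice of chemistry. We will use guanidine lysis and silica columns. The polysaccharide content might suggest CTAB with lithium chloride, but that mainly benefits brown algae, which are loaded with phenolics and alginate. In agar producers, the column route should give about four or more times as much RNA, usually less degraded. The probable reason is that RNases are stopped promptly and there is no lossy precipitation. Neither a specialist polysaccharide kit nor phenol is expected to help.

Procedure. Each extraction will take 150–200 mg of powder, kept frozen until lysis.

1. Add 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA, and vortex for one minute.
2. Pellet debris at 15,000 g for five minutes at room temperature.
3. Combine the clear supernatant with one volume of absolute ethanol, apply it to a silica RNA column, and centrifuge at 8,000 g for one minute.
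4. Wash with 400 µL of 3 M sodium acetate, then twice with 500 µL of 70% ethanol, using the same spin each time.
5. Dry the membrane at 13,000 g for five minutes.
6. Elute in 20 µL of RNase-free water and treat with DNase before reverse transcription.

Validation. Support for this choice comes from very few agar producers, and season or condition could alter the outcome. We will therefore extract three portions of the pooled powder this way and three with CTAB before touching the site samples.

Decision rule. Among methods yielding enough for cloning, we will select on integrity, requiring a 28S/18S ratio of at least 1.0, because a large yield can still be fragmented. Absorbance ratios should lie near 2, but will not be used to reject extracts below roughly 80 ng/µL, where they can mislead.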